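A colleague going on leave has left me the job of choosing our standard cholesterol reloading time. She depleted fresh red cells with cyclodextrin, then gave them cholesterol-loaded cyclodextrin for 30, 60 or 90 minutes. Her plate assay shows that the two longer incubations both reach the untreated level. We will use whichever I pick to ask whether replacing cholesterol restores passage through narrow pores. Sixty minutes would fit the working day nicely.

The plate assay only gives me a shortlist. Cells with normal cholesterol totals can still be missing their rim domains and pass poorly through pores, so I have to choose by microscopy too.

Using same-day blood, I'll run both candidate times beside untreated and depleted controls. Each live suspension gets 25 minutes at 20 °C with 0.55 µM mCherry-D4, which binds cholesterol. I'll wash, attach to poly-L-lysine for four minutes, change the medium, wait another four and collect confocal images immediately.

My scores will be domains per visible face and the proportion lying at the rim. Position is essential, because central spots can reappear alone and make a cell look recovered. The scatter among untreated replicates will set my acceptance ranges before I view the candidates.

I'll take the shorter time that passes on amount, number and position together. Little is known about other regimens, so I can't assume that longer helps. If neither passes, I'll record exactly what recovered, and we won't read continued poor filtration as excluding cholesterol.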